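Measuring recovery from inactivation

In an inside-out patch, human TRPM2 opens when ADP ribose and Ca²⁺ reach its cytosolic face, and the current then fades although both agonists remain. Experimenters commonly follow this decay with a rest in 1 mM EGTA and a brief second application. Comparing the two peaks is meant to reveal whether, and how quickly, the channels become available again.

Rest the patch in 10 mM CDTA at pH 7.1, with neither Mg²⁺, which competes for the chelator, nor ADP ribose, which stabilizes inactivation. EGTA leaves about 1 nM free Ca²⁺, and inactivated human channels appear to bind Ca²⁺ so tightly that this keeps them trapped, making inactivation look irreversible. The recovery rate is roughly k₀/(1 + [Ca²⁺]/K), where k₀ is the Ca²⁺-free rate and K is the inactivated state's apparent dissociation constant. CDTA reaches calculated low picomolar levels and permits partial recovery. Because the evidence is qualitative, compare equally long EGTA and CDTA washes on one patch.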